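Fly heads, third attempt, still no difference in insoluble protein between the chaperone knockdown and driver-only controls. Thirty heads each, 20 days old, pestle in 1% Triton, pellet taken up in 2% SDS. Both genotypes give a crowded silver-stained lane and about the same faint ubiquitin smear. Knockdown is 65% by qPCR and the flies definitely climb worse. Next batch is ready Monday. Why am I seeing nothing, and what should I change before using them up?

Most likely, background is hiding the difference. A Triton pellet from heads contains cuticle, nuclei, cytoskeleton and trapped soluble protein, so silver staining will look crowded in any genotype.

On Monday, freeze the heads and grind thoroughly in Triton buffer with protease inhibitors and fresh 10 to 20 mM N-ethylmaleimide, since deubiquitinases could explain the faint smear. Match total protein, save some input, spin cold at about 20,000 g for 20 minutes, and wash the pellet twice. Sonicate and heat it in 2% SDS, then spin out the cuticle at room temperature. Blot for ubiquitin and Ref(2)P, often the clearer marker, using a gradient gel and transferring the wells too.

Before then, probe your leftover pellets for Ref(2)P and try the new prep on spare old or heat-shocked flies. If that positive control shows no increase, the assay needs work, so freeze Monday's flies at -80 °C until it does.

If the control works, 20 days may be too early, so age half the batch to 30 or 35 days. Alternatively, a driver covering few neurons will have its effect diluted in whole heads, and staining brains for ubiquitin and Ref(2)P is the better test. Keep about ten flies per genotype for that. If those are negative too, the climbing defect may not involve bulk aggregation.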